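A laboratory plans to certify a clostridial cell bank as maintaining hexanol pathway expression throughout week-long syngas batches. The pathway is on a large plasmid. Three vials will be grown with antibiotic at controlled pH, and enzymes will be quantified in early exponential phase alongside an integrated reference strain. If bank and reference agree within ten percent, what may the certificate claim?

**Model answer.** A claim about endurance is resting on a test of the beginning. Such a test passes both what lasts and what fades, because the two have not yet separated.

The certificate may therefore claim comparable initial expression and no more. Extending it to the week risks approving a bank whose enzymes run low while hexanol is still wanted.

On the limited evidence available, plasmid-borne expression can match an integrated copy early and then drop by stationary phase, even with antibiotic present. Why it drops is unresolved. The more informative single sample is thus taken as each culture's density levels off, before it declines and while gas remains plentiful. Since this certificate concerns maintenance, the laboratory should take that sample as well as the early one, and divide late abundance by early abundance. A ratio clearly below one means that expression is fading and the claim should be withheld.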